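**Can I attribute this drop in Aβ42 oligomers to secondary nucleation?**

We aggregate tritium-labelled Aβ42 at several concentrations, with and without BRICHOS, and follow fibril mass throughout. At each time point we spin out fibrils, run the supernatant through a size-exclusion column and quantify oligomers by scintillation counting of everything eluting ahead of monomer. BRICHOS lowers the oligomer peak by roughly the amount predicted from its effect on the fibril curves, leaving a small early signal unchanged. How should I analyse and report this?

**Best answer:** Yes, the usual interpretation fits your experiment.

Inhibition can mislead when oligomers are detected by something they do, such as letting calcium into vesicles. A chaperone can then silence existing oligomers, making the signal fall further than its kinetic effect predicts. You are counting radiolabel, which registers whether an oligomer is active or not. Your decrease also matches the prediction, so there is no excess loss to explain. Go ahead with the standard analysis.

1. Subtract background and convert counts to peptide concentration using the label's specific radioactivity. Apply your normal corrections for recovery and monomer carry-over, and express oligomers in monomer equivalents.

2. Plot the full time courses, from early lag to plateau. For a simple comparison between conditions, use each reaction's own half-time, because BRICHOS delays aggregation and equal clock times represent different stages.

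3. Fit the fibril curves to obtain fibril mass M, free monomer m and the factor by which BRICHOS reduces secondary nucleation.

4. Fit the untreated oligomer concentrations O globally with dO/dt = k₁m^p + k₂m^q·M − k₃O. The three terms represent primary production, fibril-catalysed production and loss, and p and q are reaction orders. Share the parameters across all starting concentrations.

5. Fit the BRICHOS series using its own m and M curves, allowing only k₂ to change. Inspect the residuals and report that change, with its uncertainty, alongside the factor from step 3.

6. Integrate the two production terms over the untreated reaction to estimate each route's share. This is better than subtracting peak heights, which also depend on oligomer loss.

You can then report that BRICHOS lowers oligomer production by inhibiting secondary nucleation, and that the unchanged early signal is consistent with continuing primary formation. State that the estimate covers oligomers that survive separation, and that it measures their amount without establishing how damaging they are to membranes.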